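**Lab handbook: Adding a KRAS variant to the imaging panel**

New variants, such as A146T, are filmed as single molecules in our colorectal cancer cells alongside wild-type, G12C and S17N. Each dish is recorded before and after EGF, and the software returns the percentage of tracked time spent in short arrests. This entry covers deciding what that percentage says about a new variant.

Identify what the variant binds before inferring activity.

1. Track SOS1 and BRAF alongside it, because any slow partner causes arrests. After EGF, expect the activator SOS1 to be trapped about twice as much as BRAF.
2. Use EGFR-inhibited wild-type as the baseline. Inactive S17N can exceed both G12C and wild-type, probably by holding SOS1.
3. Run a GTP pull-down and two-color imaging, because frequent arrests with low loading and SOS1 colocalization suggest upstream binding.
4. Confirm by depleting SOS1 in our cells, since this pattern does not appear in every lab.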